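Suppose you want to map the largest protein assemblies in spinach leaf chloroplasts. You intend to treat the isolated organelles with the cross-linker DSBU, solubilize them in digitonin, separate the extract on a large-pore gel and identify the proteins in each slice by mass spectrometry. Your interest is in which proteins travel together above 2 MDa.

**1. Can you count on digitonin here?**

No. In Arabidopsis leaf chloroplasts, the more DSBU you add before extraction, the less protein digitonin recovers. Adding DSBU after solubilization causes no such loss. Whether spinach behaves alike is unknown.

**2. What should you try?**

Cross-link with 1 mM DSBU for 2 hours, then extract one portion with 1% SDS for 20 minutes, both at room temperature. Run it without Coomassie and with 0.1% SDS in the cathode buffer. Although normally avoided, SDS yields more protein and cross-links at 2–9 MDa than mild detergents in Arabidopsis, on slender evidence so far. Call the masses apparent, since these conditions may just slow ordinary complexes.

**3. Why would cross-linking defeat a mild detergent?**

The cause is unsettled. One guess is that the links fasten the crowded thylakoids together, and that SDS releases assemblies which the covalent bonds then hold intact. For spinach, extract matching portions with SDS, digitonin and dodecyl maltoside, and choose the one giving the most co-migrating subunits and cross-linked peptides in the upper slices.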